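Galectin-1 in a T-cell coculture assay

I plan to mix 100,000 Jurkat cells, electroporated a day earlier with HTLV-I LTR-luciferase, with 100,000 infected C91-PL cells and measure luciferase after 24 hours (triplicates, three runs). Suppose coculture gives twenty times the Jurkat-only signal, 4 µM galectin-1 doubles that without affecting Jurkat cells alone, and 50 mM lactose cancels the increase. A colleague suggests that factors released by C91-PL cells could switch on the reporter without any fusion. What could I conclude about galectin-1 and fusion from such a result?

Let's start with what a fusion reporter assay relies on. In its classic form, one cell line holds an activator, another holds a responsive promoter, and the activator can't cross until their cytoplasms join. Here the activator is Tax, and our donor is a chronically infected line that also releases cytokines, vesicles and virions. So we need to ask whether the compartments stay separate enough.

Cytokines would be a serious worry with the HIV-1 LTR, which responds strongly to NF-κB. The HTLV-I LTR depends mainly on Tax working with CREB, and responds much more weakly to ordinary cytokine signals. Some Tax does escape cells, but it is heavily diluted and must then reach another cell's nucleus, whereas fusion delivers a whole cell's supply. To explain our result, released factors would have to provide a large part of a twentyfold induction and also double in effect with galectin-1. That is unlikely, and the unchanged Jurkat-only signal argues against galectin-1 stimulating the promoter itself.

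We should also consider infection, which could produce Tax without cell fusion. Free HTLV-I is poorly infectious, and even contact transmission needs reverse transcription, integration and expression before the reporter can respond. Within 24 hours, that should contribute little beside ready-made Tax from a line that readily forms syncytia.

We can reasonably conclude that galectin-1, through carbohydrate binding, increases contact-dependent Tax delivery, most likely by promoting fusion between C91-PL and Jurkat cells. The doubling is in reporter output, so it needn't mean exactly twice as many fusions, and it may come from holding cells together more effectively without changing the membrane merger step. A transwell or conditioned-medium arm, with and without galectin-1, would answer the colleague cheaply, and we should expect it to stay near baseline. A neutralising anti-envelope antibody should remove most of the coculture signal.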